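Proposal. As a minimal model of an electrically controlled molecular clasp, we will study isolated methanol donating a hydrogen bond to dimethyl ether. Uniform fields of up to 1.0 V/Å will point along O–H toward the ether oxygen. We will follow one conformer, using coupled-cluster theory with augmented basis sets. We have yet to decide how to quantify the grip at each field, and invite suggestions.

Review. Dispersion from the methyl groups might worry a reader, but your level of theory covers it.

The harder issue is that your control acts everywhere at once, on the joined state and the released one. Grip is the difference between those states, and inspecting only the junction in one of them can miss a change in that difference.

The tempting measures here are the length and stiffness of H···O. Stiffness describes the well's curvature rather than its depth, and in water and HF dimers the length stays almost fixed as a field strengthens binding. If your pair follows suit, which needs checking, a working clasp could be dismissed as unresponsive.

Please specify D(F) = E_methanol(F) + E_ether(F) − E_complex(F) as the measure. Optimize each free molecule in the same field, dipole aligned, so that its own stabilization isn't credited to the bond. Extrapolate to the basis set limit, and state that D includes deformation and reorientation. Add the donor O–H red shift as corroboration, with free methanol as the control. Because water dimers red-shift near 0.5 V/Å without gaining binding, claim a tighter grip only where D increases.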